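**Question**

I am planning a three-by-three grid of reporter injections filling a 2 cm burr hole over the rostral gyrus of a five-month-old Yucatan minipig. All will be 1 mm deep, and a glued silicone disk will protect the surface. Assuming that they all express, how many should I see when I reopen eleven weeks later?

**Best answer**

You are locating targets by a landmark that can move relative to them. When that happens, a later measurement samples somewhere else, although it looks like a repeat. Assays of DNA replication origins suffer from this when a deletion brings the measured site closer to the signal peak, falsely suggesting a stronger origin.

Your landmark is the edge of a hole in growing bone. Expect fewer than nine visible sites, which could easily be misread as patchy expression.

Specifically, skull remodeling in these pigs buries lateral cortex within 1–3.5 months. Your medial three should remain visible, your lateral three will probably be covered, and the central three are uncertain because the shift has not been measured.

Move the injections into the medial half, using fewer if necessary and gaining space from front to back. Avoid the sagittal sinus and its veins, and photograph the vessels. At reopening, image medially first. If anything is missing, extend the hole laterally, resecure the disk, and check the newly exposed cortex for fluorescence.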